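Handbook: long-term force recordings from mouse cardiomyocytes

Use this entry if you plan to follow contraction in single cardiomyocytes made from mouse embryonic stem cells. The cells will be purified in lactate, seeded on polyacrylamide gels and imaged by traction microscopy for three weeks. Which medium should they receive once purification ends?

1. Split one batch between glucose medium and glucose-free lactate. In single, lactate-purified human iPSC cardiomyocytes on hydrogels, restoring glucose can give bigger, stronger cells that then fade and drop out sooner. Labs' results differ, and for mouse cells this is a risk to check.
2. Record the same cells for all three weeks, because an early ranking can reverse.
3. Count measurable cells at each session, because losses can distort average force.
4. Adopt lactate if it preserves force and cell numbers better, and does so again in another batch. Otherwise, use glucose.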